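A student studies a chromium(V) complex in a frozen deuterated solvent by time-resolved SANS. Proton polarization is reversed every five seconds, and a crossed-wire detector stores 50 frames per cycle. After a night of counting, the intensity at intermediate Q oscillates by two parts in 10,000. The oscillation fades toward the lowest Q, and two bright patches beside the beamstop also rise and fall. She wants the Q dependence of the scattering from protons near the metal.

**Question 1. The standard treatment subtracts the cycle average, yet leaves a false oscillation. Why?**

That average contains only static scattering. The detector itself may modulate each pixel by some 7 × 10⁻⁴ in time with the frames, at a phase that changes by row. Modulation from bright patches spreads along their wires and can oppose the real low-Q signal. Longer counting does not help.

**Question 2. Should she divide each frame by the patches' intensity?**

No. Their apparent transmission change may be instrumental, and division would imprint it on every Q. For 3 mm of 94% deuterated material, real transmission changes by only about a tenth of the bulk polarization change measured by NMR.

**Question 3. What should she do instead?**

She should minimize leakage, then count sample and matched solvent comparably, keeping microwave cycle, trigger, framing, geometry and beamstop identical. On a shared scale, she calculates Z = I − ⟨I⟩ for each, using its own cycle average, and takes Z(sample) − Z(solvent). This requires a stable detector. The solvent run also shows how large the effect is on her instrument.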